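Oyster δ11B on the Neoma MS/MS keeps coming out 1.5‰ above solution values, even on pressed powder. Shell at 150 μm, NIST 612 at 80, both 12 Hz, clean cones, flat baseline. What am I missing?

Most likely it's the unequal spot sizes. On a Neoma MS/MS with a nanosecond laser, carbonate δ11B can read high when its spot is wider than the glass spot, possibly because wider beams make coarser aerosol. Yours has 3.5 times the area. The powder result argues against heterogeneity, and the flat baseline against scattered calcium.

1. Test spot size first, since the bias depends on the setup. Run the powder in triplicate at 80, 110 and 150 μm against 612 fixed at 80, keeping fluence and repetition rate constant. If the offset grows with spot size, use 80 μm for both and recover precision with more spots or longer lines. Keep diameters equal even if the powder ablates faster, as the bias seems to follow beam size rather than ablated mass.
2. If the offset stays constant, suspect a remaining difference between glass and carbonate. A carbonate reference run at the shell settings should then read high too. Try backing the sample gas off slightly from maximum sensitivity. Check your assigned 612 value, since an error there looks the same.
3. If only the oyster reads high, compare preparation. Solution samples are usually oxidatively cleaned, whereas the laser samples organics too. Clean one powder and split it between both methods.

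If you need 150 μm for counts, widen the 612 spot too and recheck accuracy, or bracket with a carbonate pellet of known solution value at identical settings. Either way, keep a separate carbonate as an independent check.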